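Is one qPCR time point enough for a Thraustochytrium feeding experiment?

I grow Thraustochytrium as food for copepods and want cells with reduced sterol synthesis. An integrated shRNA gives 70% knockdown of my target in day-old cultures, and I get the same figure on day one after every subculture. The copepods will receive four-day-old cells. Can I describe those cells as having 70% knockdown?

You need a day-four measurement to say that. Your subcultures show that the construct keeps working across passages, but they all compare cells from cultures of the same age.

In the related Schizochytrium, shRNA repression wanes within a single culture, even under promoters whose native transcripts hold level. One possible reason is that it has no RNA-dependent RNA polymerase (RdRP) to reinforce silencing. Check whether your strain has a native or introduced RdRP, and plan for fading if it has neither.

Grow three independent transformants beside the parent and sample at about 24, 60 and 96 h. At each time, divide the normalised target mRNA in the transformant by that in the parent, then subtract the ratio from one. Report the 96 h result for your feed.

For Schizochytrium itself, a first guess would be about 20 points below the early value, based on roughly what an added RdRP wins back. That figure is tentative even there, so do not apply it to your species without a time course.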